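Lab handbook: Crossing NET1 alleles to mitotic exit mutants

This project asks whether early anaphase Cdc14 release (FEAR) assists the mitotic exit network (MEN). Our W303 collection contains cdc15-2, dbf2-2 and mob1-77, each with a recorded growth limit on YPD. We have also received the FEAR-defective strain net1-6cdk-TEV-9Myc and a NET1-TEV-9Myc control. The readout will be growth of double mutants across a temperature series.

Use the received mutant only as a DNA donor. Tagged net1-6cdk reportedly worsens cdc15-2 and dbf2-2, whereas the untagged allele suppresses them. NET1-TEV-9Myc cannot protect you from this reversal, because the tag may matter only on mutant Net1.

1. Amplify the region containing the substitutions, leaving out the tag. This matters most, since every later result depends on which protein the cells make.
2. Insert a counterselectable cassette at NET1 in our wild type, then replace it with the fragment so that no scar remains. Use a diploid, because disrupting NET1 impairs growth.
3. Sequence all of NET1 and confirm its native stop codon. Recombination may bring in only some sites.
4. Check that Cdc14 stays nucleolar as spindles start elongating, which confirms the FEAR block.
5. Cross to each MEN mutant and germinate at 23°C so that sensitive spores survive. Track the unmarked allele by PCR or sequencing.
6. Retest the single mutants for temperature sensitivity, because W303 can carry a dominant suppressor of mob1-77.
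7. Spot tenfold dilutions of several independent doubles beside single-mutant siblings. Incubate below each growth limit to reveal enhancement and above it to reveal suppression.
8. Use slk19Δ or spo12Δ only as enhancement controls. They may worsen MEN defects through functions outside FEAR.
9. Follow synchronized cells, because colonies do not report exit timing. For net1-6cdk alone at 25°C, expect Cdc14 release roughly ten minutes late, with essentially normal spindle breakdown, resequestration and cell separation.
10. If results conflict with earlier work, compare NET1 and net1-6cdk, each tagged and untagged, to locate the cause.

The tag effect is unexplained, concerns one allele, and rests partly on unpublished observations without a reported tagged wild-type comparison. Tags remain useful for detection. Suppression also does not prove that FEAR inhibits the MEN, since the substitutions may have other effects.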